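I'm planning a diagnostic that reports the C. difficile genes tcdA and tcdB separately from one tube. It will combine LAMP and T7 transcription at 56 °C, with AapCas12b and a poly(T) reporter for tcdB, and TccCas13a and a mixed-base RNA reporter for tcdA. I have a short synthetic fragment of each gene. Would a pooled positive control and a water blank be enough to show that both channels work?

No. A pooled control lights both channels whether or not they are independent. Activated AapCas12b can cut your RNA reporter, making a tcdB-only sample appear to carry both genes. Other labs' experience with this pair is mixed, so let your own mixture settle it.

Run each fragment separately at 1 ng/µL in the complete reaction, alongside the blank. If tcdB lights the tcdA channel, repeat with TccCas13a left out. Losing the signal points to contamination or Cas13a cross-activation, while keeping it implicates AapCas12b.

In the latter case, use HheCas13a for tcdA with poly(U), which AapCas12b does not cut. HheCas13a doesn't always perform in one pot, so screen primers and guides, confirm its signal and rerun the separate fragments. TccCas13a can then carry an internal control, interpretable only when tcdB is negative, provided tcdB itself counts as proof of a valid sample. Lower poly(U) to about 1 µM if you do this, since TccCas13a also cuts it.

Add the single-fragment reactions now, and retain your design if each lights only its own channel.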